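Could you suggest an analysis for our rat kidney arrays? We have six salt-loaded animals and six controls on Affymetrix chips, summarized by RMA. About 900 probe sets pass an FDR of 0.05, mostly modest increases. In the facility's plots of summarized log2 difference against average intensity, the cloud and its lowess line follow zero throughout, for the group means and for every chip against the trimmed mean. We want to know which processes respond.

Go ahead with the list you have. Many modest, mostly one-way changes can reflect intensity-dependent skew left after RMA, but that shows up as a tilt or bend in exactly the plots your facility made. Yours are flat both between groups and chip by chip, so further normalization would offer little.

Keep the RMA matrix and report fold changes with adjusted p-values. Run enrichment separately for increased and decreased genes, using all tested genes as the background. Then confirm the few that matter most to your conclusions by qPCR in independent animals.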